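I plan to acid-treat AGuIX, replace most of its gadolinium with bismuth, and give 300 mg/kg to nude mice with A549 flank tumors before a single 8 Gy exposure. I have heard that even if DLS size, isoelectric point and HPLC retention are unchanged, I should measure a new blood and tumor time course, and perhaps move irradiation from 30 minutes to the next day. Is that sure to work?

The time course will reveal altered kinetics whatever their cause. Next-day irradiation is workable, but whether it controls tumors better than earlier irradiation is unsettled.

The procedure follows from where the measurements come from. DLS reports diffusion in buffer, the isoelectric point reports surface charge, and HPLC reports interaction with a column. The metal in a tumor, however, is what blood has delivered minus what has washed out, and none of those assays measures either process. In mice, this bismuth-exchanged particle matches its parent on all three, yet circulates longer, accumulates more in liver and stays in tumor for a day. The parent washes out within hours.

1. Since delivery and washout happen in the animal, compare them there. Inject parent and derivative intravenously at the same mass dose, here 300 mg/kg.

2. Since residence ranges from hours to a day or more, sample at 1, 4 and 24 hours and 7 days. Use three mice per formulation per time, plus uninjected controls for background.

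3. Since heavy elements amplify dose in any irradiated tissue that contains them, collect blood and major organs along with the tumor.

4. Since you need concentrations, weigh each sample, microwave-digest it in 69% nitric acid and measure gadolinium and bismuth by ICP-MS. Metal per gram equals the background-corrected digest concentration times the digest volume, allowing for dilution, divided by sample mass.

5. Since the extra dose belongs in the tumor, plot blood and tumor levels together. Irradiate a particle that leaves quickly at its tumor peak, and a retained particle once blood has cleared while tumor levels remain high.

Expect your derivative to be retained. Book its irradiation for 24 hours and the parent's for 30 minutes, then adjust each to its own curves before treating the 8 Gy groups.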